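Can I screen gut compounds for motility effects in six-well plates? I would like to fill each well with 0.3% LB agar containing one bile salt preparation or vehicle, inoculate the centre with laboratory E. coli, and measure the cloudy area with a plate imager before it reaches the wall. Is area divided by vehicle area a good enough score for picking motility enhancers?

That score treats every well as the same gel. Bile salts, even at 0.1%, can soften 0.3% agar and give larger halos. The added area may come from easier passage through the gel, surface wetting or changed swimming. Your imager records the same cloudy patch in each case.

Prepare a duplicate plate without bacteria, covering every preparation at its screening dose. Hold it at assay temperature, put one small bead of the same size and material in each well, and read the sinking depth after a fixed wait. Preparations that match vehicle keep the standard recipe.

For the softer ones, try increasing the agar until bead depth equals that in the vehicle well. Do not calibrate against cloudy area, which would remove your hits by construction. Screen vehicle, uncorrected and corrected wells side by side.

Follow up candidates with growth rates and broth movies, with and without compound, measuring speed and the share of cells moving. Movies take the gel away but miss chemotaxis. List your hits as spreading enhancers, and promote them to motility enhancers when those measurements support it.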